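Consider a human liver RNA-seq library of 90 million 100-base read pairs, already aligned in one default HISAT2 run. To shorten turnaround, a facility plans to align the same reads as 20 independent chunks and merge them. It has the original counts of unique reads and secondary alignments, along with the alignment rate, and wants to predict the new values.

The usual argument, that fewer reads per job means more ambiguity, assumes that learned junctions break ties. Apparently they mostly add placements.

Write a read's equally good placements as n = b + j, where j counts those requiring learned junctions. Chunks learn fewer junctions, reducing j. With b = 1, losing j turns a multimapped read unique while leaving it aligned.

Expect roughly a tenth fewer secondary alignments, 1–2% more unique reads and a nearly unchanged alignment rate. This mechanism remains untested, so check the shifts using 100 × (merged − unsplit) / unsplit.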